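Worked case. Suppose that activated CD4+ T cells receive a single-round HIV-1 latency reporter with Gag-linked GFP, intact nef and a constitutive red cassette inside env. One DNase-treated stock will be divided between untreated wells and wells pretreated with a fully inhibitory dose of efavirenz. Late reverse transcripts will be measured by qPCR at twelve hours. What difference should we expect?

Solution. The cassette occupies sequence with two jobs, and changing such a part can spoil both. In the same way, mutating a protease's catalytic residues can remove partner binding along with cleavage. Here the second job is to serve as the tat/rev intron, where a cassette can deplete Tat and Rev and mimic latency. Reports are mixed, so latency measurements call for checking tat/rev RNA, favouring downstream placement even without Nef, and matching total infection.

To mislead us, however, that defect must affect the comparison. Reverse transcription precedes expression from the new provirus, and both groups receive the same particles. Later silence cannot change how much DNA was copied.

Use the reporter as planned. Normalize to a cellular gene, and expect far fewer late transcripts with efavirenz, which blocks reverse transcriptase.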